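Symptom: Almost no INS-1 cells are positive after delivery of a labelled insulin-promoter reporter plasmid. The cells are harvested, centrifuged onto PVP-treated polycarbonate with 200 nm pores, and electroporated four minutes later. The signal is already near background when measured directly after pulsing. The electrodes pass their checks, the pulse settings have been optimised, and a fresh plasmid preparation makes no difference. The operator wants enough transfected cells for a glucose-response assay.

Switch to membranes carrying roughly 12 nm of alumina, applied by atomic layer deposition at 90 °C. Expect a dramatic gain. Spun cells probably need to adhere rapidly to seal the pores, and PVP-treated or bare polycarbonate supports this poorly. Do not count on fibronectin at this short delay, although that warning has limited support.

Use 200 nm nominal pores at about 0.6% porosity. Load about 2,700 cells/mm² at 200g for one minute, then place the membrane on 0.2 mg/ml labelled plasmid in water. With electrodes 0.5 mm apart, apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

Confirm the fix against the old membrane at the same four-minute delay, reading the label immediately. Before increasing voltage, watch spare membranes for about five hours. Clumps in place of individually spread cells suggest poor adhesion, though this is indirect evidence about sealing.

Finally, reseed a known number and check expression and total cells at 48 hours against untreated and plasmid-free pulsed controls. If only cells given plasmid decline, try less DNA.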